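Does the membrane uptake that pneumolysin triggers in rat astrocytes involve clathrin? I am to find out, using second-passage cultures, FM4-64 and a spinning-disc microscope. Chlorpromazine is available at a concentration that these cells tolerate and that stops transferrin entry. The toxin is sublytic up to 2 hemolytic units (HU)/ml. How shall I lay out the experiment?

What I know about each reagent describes it acting alone, yet my answer will come from the dish where they meet. A blocker can change how badly a stimulus hurts cells as well as how they respond to it. Then two dishes that seem to differ in one pathway also differ in health.

Chlorpromazine inserts into the very membrane that pneumolysin perforates. Extra injury might let FM4-64 seep in or provoke repair-associated uptake, though neither explanation is proven. If that covered up a real block, I would wrongly dismiss clathrin. And this pair does behave awkwardly in glia: inhibition is present at about 1 HU/ml, while higher doses bring greater cytotoxicity and no inhibition. I can't assume that my cultures have the same boundary.

I'll therefore cross 0, 0.25, 0.5, 1 and 2 HU/ml with drug or vehicle, and measure propidium iodide staining in matched dishes during the uptake period. Each trace gets divided by its starting value and then by its toxin-free control, which for the combination is chlorpromazine alone.

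Only doses that stimulate uptake, permeabilize fewer than about 5% of cells and show no added harm from the drug will count. If the block fades just where staining climbs, I'll base my answer on the lower doses.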